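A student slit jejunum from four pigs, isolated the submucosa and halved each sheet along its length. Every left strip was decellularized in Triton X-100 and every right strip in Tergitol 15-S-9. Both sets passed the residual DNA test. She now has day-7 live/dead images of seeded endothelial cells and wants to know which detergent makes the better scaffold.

Pig jejunal submucosa contains a smooth region and a wrinkled region lying side by side, and endothelium can survive far better on the smooth one.

**1. Can her images rank the detergents?**

They cannot, even provisionally. Her cut may have given each detergent a different region. Region can move day-7 viability by roughly forty percentage points, enough to put the better detergent last. More pigs cut this way would repeat the error.

**2. Does passing the DNA test make the strips equivalent?**

No. The regions can match in residual DNA, collagen and histology while supporting cells differently. She should inspect offcuts or photographs for surface texture.

**3. How should she repeat the work?**

She should photograph the tissue after removing the serosa, cut along the texture boundary and randomly divide each region between both detergents. After at least seven days of culture, she calculates Tergitol minus Triton for each pig within each region. She reports mean differences with confidence intervals across pigs, pooling regions only if their differences agree. Evidence for the regional gap is limited, so she should also measure smooth minus wrinkled under each detergent.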